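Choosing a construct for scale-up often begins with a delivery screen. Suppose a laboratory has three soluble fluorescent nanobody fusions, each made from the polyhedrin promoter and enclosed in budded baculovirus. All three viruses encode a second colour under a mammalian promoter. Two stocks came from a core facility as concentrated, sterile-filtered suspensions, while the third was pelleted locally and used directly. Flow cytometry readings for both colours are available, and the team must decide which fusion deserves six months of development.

The customary analysis matches doses by titre and selects the fusion giving the brightest cells. That assumes equal gene delivery means equally intact particles. Filtration after concentration can sharply depress soluble protein delivery while leaving titre nearly intact, so the local construct could win through handling alone. No general loss factor exists to repair the ranking. Remake all three alike, with filtration confined to the dilute stage.

1. Centrifuge each culture for 10 minutes at 4,000 × g, then filter its supernatant through 0.45 µm PVDF.
2. Sediment the virus for 90 minutes at 80,000 × g in sterile tubes. Gently suspend each pellet from about 35 mL in 1 mL of ice-cold sterile PBS, pH 7.4.
3. Divide the concentrates aseptically, without further filtration. Culture samples and replace contaminated lots.
4. Hold at 4 °C for up to two weeks. Alternatively, freeze at −80 °C with 5% glycerol and recheck delivery on thawing.
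5. Add serial dilutions to HEK293T cells, spin for 30 minutes at 600 × g, and read the reporter at 24 hours. Transducing units per mL equal 0.1 × N/V, where N is the cell count and V is the stock volume in mL giving 10% positive cells.
6. Dose replicate wells equally by titre, below saturation. Measure cargo at one fixed time between four and eight hours, and reporter at 24 hours.
7. Verify that each fusion travels with virions on a 20–60% sucrose gradient, then rank the candidates by cargo signal in cells.

If production rules demand a final filter, divide the winning stock and filter one portion before committing to development. Titre both and repeat step 6. Weaker cargo signal beside unchanged reporter reveals the cost. This must be measured locally, since no pore size is known to be safe.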